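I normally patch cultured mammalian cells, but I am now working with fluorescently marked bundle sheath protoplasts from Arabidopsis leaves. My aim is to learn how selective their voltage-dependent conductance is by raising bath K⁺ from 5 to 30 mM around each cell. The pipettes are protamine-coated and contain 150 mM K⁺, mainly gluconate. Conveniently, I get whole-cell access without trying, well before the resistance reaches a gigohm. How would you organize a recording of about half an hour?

Above all, leave behind the negative holding potential you use for mammalian cells. When these protoplasts open ahead of a gigaseal, holding them negative often brings an ever larger inward current, and you may lose them before changing the bath.

1. Dial in 0 mV before touching the cell. Stay there while the current shrinks and stabilizes, allowing about ten minutes.
2. Assess access and input resistance with small pulses, as a leaky seal is easy to miss at this voltage.
3. Give one-second commands from +120 to −160 mV, 20 mV apart, ending each with a 30 ms ramp from +70 to −70 mV. Spend 20–30 seconds at 0 mV between them. Omit leak subtraction because the channels are already conducting.
4. Read the reversal potential where the ramp currents cross, and correct for the junction potential.
5. Raise K⁺ while holding at 0 mV, then repeat. Perfect selectivity predicts a shift of roughly +45 mV, but you may see only a third of that if other ions contribute.

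This choice of hold comes from a single laboratory without survival counts, so keep a tally of how your cells fare.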